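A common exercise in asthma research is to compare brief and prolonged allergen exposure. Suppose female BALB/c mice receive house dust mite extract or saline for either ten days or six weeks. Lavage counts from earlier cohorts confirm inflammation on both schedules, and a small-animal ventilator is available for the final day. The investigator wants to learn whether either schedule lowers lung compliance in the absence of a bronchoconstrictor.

The choice of maneuver largely decides the answer. On either schedule, expect compliance to be about 35% below control on a full-range loop from degassed lungs, but only 3–6% below with oscillometry or partial loops. A handful of mice per group can reveal the former, while the latter demand dozens to hundreds. A negative result from the smaller maneuvers never establishes normal compliance.

Test both schedules at the same interval, no later than three days after exposure. Leave degassing until last, because it is fatal. The deeply anesthetized mouse is ventilated with pure oxygen for about five minutes, and its airway is then shut for five to let the lungs empty by absorption. Through a leak-free circuit, inflate slowly to 40 cmH₂O and withdraw to −10. Report full-range compliance as ΔV/ΔP over a constant deflation window, typically 3–7 cmH₂O.

A reduced value may reflect fluid-filled airspaces, so even after six weeks it does not prove remodeling. The expected sizes derive from one laboratory and are worth confirming in a local pilot.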